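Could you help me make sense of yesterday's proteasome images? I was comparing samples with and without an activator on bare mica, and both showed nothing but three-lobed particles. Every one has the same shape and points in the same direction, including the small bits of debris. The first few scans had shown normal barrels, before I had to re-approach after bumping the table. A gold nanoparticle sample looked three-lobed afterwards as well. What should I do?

Change the probe. The bump or re-approach almost certainly chipped or contaminated the tip, leaving three points that each trace every particle. Identical shapes with identical orientation are the classic sign, and the gold confirms that the problem isn't your protein.

With the new probe, scan the gold first and check that you get single, round particles. Then image the proteasomes in a fresh area or on a fresh deposit, since the crash may have left debris. Engage gently and use the lowest force that tracks, starting at about 85 to 90% of the free amplitude in tapping mode. If you have no spare, rinsing the probe in water and then ethanol may remove contamination, but won't repair a chip.

Set aside everything recorded after the bump, as it can't tell you what the activator does and deconvolution won't reliably rescue it. The early barrel images are still usable. Repeat both conditions, ideally with the same tip, and scan the gold again at the end to show that any difference came from the samples.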